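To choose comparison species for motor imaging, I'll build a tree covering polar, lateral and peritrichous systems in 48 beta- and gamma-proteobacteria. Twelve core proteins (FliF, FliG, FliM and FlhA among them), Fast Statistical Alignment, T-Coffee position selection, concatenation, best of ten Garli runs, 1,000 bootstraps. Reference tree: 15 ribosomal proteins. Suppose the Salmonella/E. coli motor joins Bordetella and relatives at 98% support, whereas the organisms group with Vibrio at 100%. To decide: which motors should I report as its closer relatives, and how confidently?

I have two strongly supported trees, but they describe different things. Ribosomal proteins follow the organisms, while clustered flagellar genes can move between lineages together. Could any processing step have manufactured the disagreement?

Concatenation adds signal, but it also forces one history on twelve proteins. Some Vibrio species carry both polar and lateral systems, so mixing their copies would create a chimeric motor. Keeping each system separate prevents that, and a few misassigned copies would hardly produce a specific attraction between the enterics and Bordetella. Individual protein trees would show whether one long protein, such as FlhA, dominates.

Alignment and position selection remove doubtful columns, but also change which sites get a vote. Garli's repeated searches and the bootstraps then inherit any remaining compositional or long-branch bias. To reverse this result, that bias would have to run consistently through a few thousand positions. Trimming generally removes the noisiest ones, and Bordetella is much richer in GC than either E. coli or Vibrio, so composition should, if anything, work against this grouping. I don't find an artefact persuasive.

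I would report the motors of Bordetella and its relatives as the closer relatives of the Salmonella/E. coli motor among those sampled, with high confidence and 98% bootstrap support. Vibrio remains the closer organism. Horizontal transfer of the flagellar system is the likeliest explanation, although the support value doesn't establish its direction or exclude ancient duplication and loss. For imaging, I would choose a motile Bordetella-group species as the close comparison and the Vibrio polar motor as the more distant one.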